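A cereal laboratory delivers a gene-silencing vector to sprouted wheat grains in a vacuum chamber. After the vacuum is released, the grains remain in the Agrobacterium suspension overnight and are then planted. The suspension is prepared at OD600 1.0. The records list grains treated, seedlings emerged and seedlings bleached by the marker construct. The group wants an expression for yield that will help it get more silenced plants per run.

When sprouted seeds spend hours in Agrobacterium, silencing often rises and then falls as density increases, possibly through stress or defence responses. At density d, let s(d) be the fraction growing into usable seedlings and p(d) the fraction of those silenced. N grains then yield N × s(d) × p(d) plants. Both fractions can decline, so extra bacteria can reduce yield. Start near OD600 0.3 for vacuum-treated wheat. Since the peak varies with host and delivery, replicate densities from 0.2 to 1.0 at fixed exposure, with matching empty-vector controls, and keep whichever maximises s(d) × p(d).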